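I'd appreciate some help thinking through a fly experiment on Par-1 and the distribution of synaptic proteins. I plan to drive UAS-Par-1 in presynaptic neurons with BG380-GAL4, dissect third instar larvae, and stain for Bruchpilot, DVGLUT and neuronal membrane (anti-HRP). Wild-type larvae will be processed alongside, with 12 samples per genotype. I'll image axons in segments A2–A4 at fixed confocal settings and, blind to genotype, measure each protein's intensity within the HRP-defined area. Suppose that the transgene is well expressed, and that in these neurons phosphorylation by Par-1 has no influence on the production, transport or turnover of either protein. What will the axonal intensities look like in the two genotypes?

The two genotypes should look essentially alike. Bruchpilot and DVGLUT will both show the usual faint, scattered axonal puncta, and their mean intensities within the HRP area should be close to wild-type values, apart from variation between larvae.

Axonal levels reflect how much of each protein is made, how quickly it moves through and how quickly it is removed. On your assumption, extra Par-1 phosphorylation changes none of these.

Could the sheer load of transgenic protein make Bruchpilot pile up anyway? It would have to aggregate, obstruct the axon or sequester transport machinery. That can happen with aggregation-prone proteins or motor components, but it is not a general consequence of GAL4 expression. Motor neurons routinely express transgenes strongly while delivering synaptic cargo normally, and nothing you describe suggests such a blockage.

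With larvae processed together, fixed imaging settings and blind measurement, I would expect overlapping distributions across your 12 samples per genotype and an overexpression to wild-type ratio near 1 for both proteins.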